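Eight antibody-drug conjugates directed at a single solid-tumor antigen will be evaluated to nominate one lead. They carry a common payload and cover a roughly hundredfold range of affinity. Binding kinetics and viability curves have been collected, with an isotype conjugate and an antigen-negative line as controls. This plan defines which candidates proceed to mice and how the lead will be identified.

Every conjugate of acceptable quality will proceed if it internalizes and retains specific cell binding, titrated well above Kd. Separation from isotype in culture will not be required, because a fast-dissociating, moderate-affinity candidate can fail that test yet control tumors best. Nonspecific killing can precede meaningful binding. We will therefore estimate occupancy as isotype IC50/(isotype IC50 + Kd), ignoring avidity, and label negative results at low occupancy uninformative.

Xenograft groups, including isotype, will receive equimolar doses with matched drug loading. Since high doses mask differences, dosing will fall in approximately threefold steps until responses diverge. Regrowth will be recorded for six to seven weeks.

Tight binders tend to lodge near vessels and clear sooner. We will examine both tendencies by staining tumors for human IgG at 24–72 hours and assaying circulating antibody for no less than three weeks, as early exposure may be indistinguishable.

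Nomination will depend on lasting control at reduced doses and on tolerability. No Kd will be favored beforehand, since the evidence is limited and may not extend to sparse antigens or payloads without bystander activity.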